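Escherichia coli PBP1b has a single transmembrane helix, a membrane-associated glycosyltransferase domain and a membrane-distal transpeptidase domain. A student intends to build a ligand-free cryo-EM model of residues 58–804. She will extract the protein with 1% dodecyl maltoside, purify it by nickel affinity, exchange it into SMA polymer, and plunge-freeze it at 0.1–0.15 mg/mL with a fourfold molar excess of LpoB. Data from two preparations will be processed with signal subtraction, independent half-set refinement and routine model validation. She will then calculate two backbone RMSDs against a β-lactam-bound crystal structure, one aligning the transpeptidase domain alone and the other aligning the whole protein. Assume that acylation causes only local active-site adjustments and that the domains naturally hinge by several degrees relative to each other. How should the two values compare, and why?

The two alignments measure different things. Fitting the transpeptidase domain alone removes its overall rotation and translation, leaving only internal differences and coordinate error. On your assumption, acylation moves a few active-site residues, which contribute little when averaged over several hundred. Fitting the whole protein adds any difference in domain orientation, because no single superposition can match both sides of a hinge. As a rough guide, a five-degree rotation moves atoms 30 to 50 Å from the axis by about 2.5 to 4.5 Å, although the best fit spreads and reduces that mismatch.

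One concern is that LpoB or the SMA environment could favour a different conformation from the crystal. LpoB binds the UB2H domain, and SMA surrounds the membrane-associated end, so both are more likely to affect domain orientation than to remodel the transpeptidase fold. Reversing the comparison would take a substantial rearrangement within that fold, which there is no reason to expect.

Another is model error, since a protein of roughly 90 kDa is a fairly small cryo-EM target and hinging will blur parts of the map. Errors of roughly 0.5 to 1 Å could narrow the gap, but they would need to be concentrated in the compact transpeptidase domain to reverse it. The mobile, membrane-associated region is more likely to be the poorly defined part, which would widen the gap.

You should therefore expect the transpeptidase-only RMSD to be the smaller value, roughly 0.5 to 1.2 Å, against roughly 1.5 to 3 Å for the whole protein, using residues modelled in both structures. They would be close only if the two structures happened to capture nearly the same hinge angle. The larger whole-protein value would mainly reflect relative domain movement, and would not by itself show that β-lactam binding caused that movement.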